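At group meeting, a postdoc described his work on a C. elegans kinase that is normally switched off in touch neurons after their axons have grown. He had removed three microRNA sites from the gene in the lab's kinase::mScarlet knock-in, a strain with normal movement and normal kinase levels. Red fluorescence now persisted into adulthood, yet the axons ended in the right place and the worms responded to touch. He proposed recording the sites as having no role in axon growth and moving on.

It is too early to close the project, because every mutant he scored makes its extra kinase as a fusion. If mScarlet lowers the activity of each molecule, the parent could still develop normally while the mutant stays below the threshold for an axon defect. Normal abundance cannot exclude this.

The most useful next step is to inject untagged worms and recreate the exact deletion. Outcrossing will not do, as the tag and the edit are too closely linked. He should grade axon defects in both mutants and both parents side by side, and let the untagged comparison decide the phenotype.

The red strains still tell him how much expression rises. For that, he should divide background-subtracted mutant fluorescence by the corresponding parental value in the same neurons at the same stage. If RT-qPCR shows similar mRNA changes in both backgrounds but untagged axons fare worse, the tag is probably interfering.

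How often tags do this is unknown. If the untagged mutant also looks normal, he should test it without a parallel repressor before calling the sites dispensable.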